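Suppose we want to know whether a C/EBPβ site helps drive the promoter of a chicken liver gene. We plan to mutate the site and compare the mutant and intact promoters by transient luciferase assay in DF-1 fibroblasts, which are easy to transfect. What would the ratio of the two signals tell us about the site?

Normalised light reflects the promoter's baseline activity, B, multiplied by the boost, S, that the site gives in those cells. Mutant divided by wild type is therefore 1/S, which is specific to the host. For the activating C/EBPβ sites of HPV18 and HPV33, S is about four in HeLa and near one in C33A. Labs disagree on this, and a chicken promoter may behave differently, so check directly. Before fixing replicates or dismissing the site, transfect both constructs three separate times into DF-1 and liver-derived cells, preferably ones that reveal a known C/EBPβ activating site. Keep DF-1 if the mutation lowers activity there, and switch if only the liver cells respond.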